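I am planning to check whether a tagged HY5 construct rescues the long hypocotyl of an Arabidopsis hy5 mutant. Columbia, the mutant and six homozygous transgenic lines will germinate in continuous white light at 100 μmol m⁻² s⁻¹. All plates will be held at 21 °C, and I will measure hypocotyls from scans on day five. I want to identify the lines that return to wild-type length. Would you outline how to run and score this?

Your conditions suit the question. Bright continuous light causes trouble when the aim is to measure extra elongation in seedlings warmed from germination, because it nearly abolishes that response. Your plates all stay at 21 °C, and you are comparing how well light restrains growth in different genotypes. A short wild type gives you the contrast you need with the long mutant.

Sow Columbia and the untransformed mutant beside the transgenic lines on replicate plates, and stratify them together. Spread the plates over an evenly lit shelf, and note any line that germinates late, since that alone can make it look short. On day five, scan with a scale and measure from the root junction to the base of the cotyledons.

Report each line's mean length and confidence interval beside both controls. Lines close to Columbia are rescued for this trait, intermediate lines are partly rescued, and lines as long as the mutant are not rescued. Go ahead at 100 μmol m⁻² s⁻¹ as planned.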